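How much does a healthy appearance promise? Pig airway cells expanded at length in ambient oxygen grow well and carry the expected markers, yet nearly always disintegrate when asked to form a differentiated layer. Nobody knows why. The general difficulty is that a check made at one stage cannot certify an ability first demanded at the next.

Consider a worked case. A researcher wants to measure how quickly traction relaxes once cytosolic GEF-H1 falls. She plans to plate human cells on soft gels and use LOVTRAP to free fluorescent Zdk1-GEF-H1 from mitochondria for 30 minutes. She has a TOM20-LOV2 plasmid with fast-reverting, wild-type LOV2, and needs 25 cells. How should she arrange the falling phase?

Here too, the decisive demand comes late. Good release and quick reversion correspond to the reassuring markers, and rebinding to differentiation, although the resemblance is only one of logic. If she trusts the early signs, cells with stranded cargo will make relaxation seem slow or incomplete.

The plain anchor is in fact inefficient at recapturing this cargo, probably owing to its tendency to aggregate. She should separate TOM20 from LOV2 with moxBFP flanked by coiled-coil linkers. Whereas an airway culture can be judged from pilot samples, she must judge every cell, because only about half recover even with this design. She therefore records at least 50, dimming the light in three steps over 10 minutes and allowing 33 minutes of darkness.

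From bleach-corrected cytosolic signals before light, at full release and at the end, she calculates R = (F_lit − F_end)/(F_lit − F_base), for which 1 means complete recovery. She analyses traction only in recovering cells with cargo back on mitochondria, and reports the number excluded.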